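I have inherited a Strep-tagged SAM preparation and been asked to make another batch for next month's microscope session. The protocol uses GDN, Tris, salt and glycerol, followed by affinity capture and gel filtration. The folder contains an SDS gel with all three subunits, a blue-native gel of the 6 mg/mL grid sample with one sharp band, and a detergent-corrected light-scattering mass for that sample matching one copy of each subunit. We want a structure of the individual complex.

Do the buffers need changing before I scale up? SAM can form inverted pairs once detergent frees it from the membrane and its barrel edge strands meet. When that happens, it is worth including 200 mM arginine from solubilization through elution, because removing the pairs afterward costs material. I would expect the warning to be a slower native band or a protein mass near twice the expected value.

Here there is one band, and the mass identifies it as a single complex. Both measurements come from the concentrated grid sample, so they also cover the last stage of the preparation. This protocol already gives the particle we want, and an additive would have no pairing to suppress.

I will therefore repeat it as written. I will extract in cold GDN buffer, capture on Strep-Tactin, run gel filtration and concentrate the peak to 6 mg/mL. After the routine denaturing and native gels on the new batch, I will freeze grids and spend my optimization time on ice thickness and particle distribution.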